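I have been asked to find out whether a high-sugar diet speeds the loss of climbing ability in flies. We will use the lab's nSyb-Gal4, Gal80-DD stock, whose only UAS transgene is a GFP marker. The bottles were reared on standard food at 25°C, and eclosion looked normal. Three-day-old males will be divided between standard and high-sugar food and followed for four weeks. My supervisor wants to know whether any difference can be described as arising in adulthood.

An adult-onset claim requires that the treatment did nothing before adulthood, so I should ask whether it could have.

I know this driver stock from RNAi work, where that is a real concern. Gal80-DD stabilized with trimethoprim only partly represses nSyb-Gal4 at 25°C, so a hairpin can damage developing neurons, and the flies emerge already impaired. For that job I would rear on 1 mM trimethoprim at 18°C, move new adults to plain food at 25°C, and look for early climbing and cellular defects.

These flies carry no hairpin, though. Gal4 drives only GFP, equally in both groups. The treatment is the food, which no animal meets until its third day as an adult. It cannot have affected development, so the bottles reared at 25°C are fine and I will run an ordinary diet comparison.

1. I will collect males that eclose within the same 24 hours and hold them on standard food at 25°C.
2. I will sort them into at least five vials of 10–15 per diet, spreading each source bottle across the vials and allowing at least a day for recovery from anesthesia.
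3. On day 3, I will record baseline climbing by tapping the flies down and counting those that pass a fixed line in a fixed time.
4. I will then assign vials to diets at random and supply fresh food every two or three days, recording deaths.
5. I will repeat the assay weekly at the same hour, using clean, coded tubes so that the scorer cannot tell the diets apart.
6. I will compare the change over time between diets, treating each vial as a replicate measured repeatedly.

If the high-sugar group declines faster, I can report an effect of adult diet. Cool rearing and an antibiotic would add nothing to that conclusion.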